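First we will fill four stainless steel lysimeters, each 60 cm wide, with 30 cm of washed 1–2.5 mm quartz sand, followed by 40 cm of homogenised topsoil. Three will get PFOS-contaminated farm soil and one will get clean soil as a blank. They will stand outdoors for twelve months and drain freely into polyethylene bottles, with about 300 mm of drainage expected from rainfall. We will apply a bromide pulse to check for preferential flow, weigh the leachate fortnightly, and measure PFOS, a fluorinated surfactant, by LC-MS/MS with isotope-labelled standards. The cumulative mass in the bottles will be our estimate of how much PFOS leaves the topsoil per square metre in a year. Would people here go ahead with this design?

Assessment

Your bottles will measure what leaves the sand, so they represent topsoil loss only if the sand stores little PFOS. Water storage alone is modest. At about 5% water content, 30 cm of drained sand holds 15 mm, which 300 mm of drainage replaces twenty times. Losses to steel and polyethylene should also be minor, given their small surface areas.

Washed quartz binds PFOS weakly, but you have about 480 kg of it per square metre. An illustrative partition coefficient of 0.05 L/kg would delay arrival by another 24 mm of drainage, which is noticeable but tolerable.

However, PFOS is a surfactant, and freely draining sand contains air–water interfaces where it accumulates. Grains 1.5 mm across, occupying 60% of the volume, provide about 24 cm² of surface per cubic centimetre. Suppose their water films expose 10 to 20 cm² of that to air, and the interfacial partition coefficient at low concentration is 0.01 to 0.05 cm. Multiplying these by the 300 mm sand depth gives a further delay equivalent to 30 to 300 mm of drainage. These inputs are uncertain, but the combined delay ranges from about a quarter of your annual flow to more than all of it. Because the sand starts clean, that storage fills at the expense of your bottles.

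Your checks would miss this. Bromide does not collect at interfaces, so it could pass through perfectly while PFOS lags behind. The blank reveals contamination, and the labelled standards correct only for analytical losses.

I would therefore change the plan before starting, because substantial underestimation is a real risk, although I cannot predict its size closely. Keep the columns, but at twelve months sample the full depth of sand, carefully excluding topsoil, and extract it with methanol, pore water included. Add that inventory to the mass in the bottles, then divide by the 0.283 m² area to estimate what left the topsoil.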